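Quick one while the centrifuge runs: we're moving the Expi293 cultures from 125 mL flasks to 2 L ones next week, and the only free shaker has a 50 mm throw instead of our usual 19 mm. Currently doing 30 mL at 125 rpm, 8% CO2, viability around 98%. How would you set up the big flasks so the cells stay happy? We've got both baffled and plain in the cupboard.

I'd use the plain flasks with vented caps, 600 mL in each, at about 90 rpm. The larger throw and wider flask both mix harder, so 125 rpm would be unnecessarily rough.

1. Expand through an intermediate flask, such as 150 mL in a 500 mL. At 4 million cells/mL, that seeds two big flasks.
2. Seed at about 0.5 million/mL in prewarmed medium, and split at 3 to 5 million/mL.
3. Keep 37 °C and 8% CO2, and check that the new shaker is humidified, ideally to 80% or more.
4. Count daily for the first passage, looking for doubling in roughly 24 hours and viability above 95%.
5. If cells settle or growth slows at high density, go up by 5 to 10 rpm. If you see foam or an early drop in viability, come down by the same amount.

Baffled flasks are worth trying if oxygen becomes limiting at higher fills, but they foam more, so start those about 10 rpm slower. If you're transfecting, count the complexes and enhancers towards your final volume.

Keep a 30 mL culture on the old shaker as a comparison and backup, and test the clamps or sticky mat with a water-filled flask first, because a 50 mm throw pulls much harder.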